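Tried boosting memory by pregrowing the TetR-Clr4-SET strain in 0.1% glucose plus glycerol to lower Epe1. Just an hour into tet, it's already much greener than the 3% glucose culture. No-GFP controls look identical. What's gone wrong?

My bet is that the cells were already greener before tet, because low glucose can weaken silencing at this reporter even though it lowers Epe1. An hour is very short for losing H3K9 methylation and then making and maturing GFP, so this probably says little about memory. Your no-GFP controls rule out autofluorescence.

1. Silencing probably weakened during pregrowth. The cause is unknown, but may involve other cAMP targets. Expect more reporter mRNA, and check H3K9me2 and TetR-Clr4-SET levels. You could establish silencing in 3% glucose first, then shift for only about six hours, but recheck the baseline.

2. GFP may have accumulated because slow growth dilutes it less, or the reporter promoter responds to carbon source. An untethered reporter strain should then brighten too. Normalise to that strain in each medium and set separate gates.

3. If the difference really appears only after tet, check whether you also changed the medium, since refeeding could boost expression. Add tet directly, alongside a solvent control.

The quickest test is to run tethered and untethered strains in both media, with and without tet, at zero and one hour. If only the tethered strain is brighter at zero, suspect weakened silencing and confirm by RT-qPCR or ChIP. Memory then stays unresolved, since dividing by the starting off fraction can't correct for different starting chromatin.

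Next time, compare memory at matched doublings, and check by western that Epe1 actually fell. To boost memory, use epe1Δ in normal glucose, which starts properly silenced. git3Δ also weakens the baseline, and pka1Δ may too. To test whether low glucose acts through Epe1, measure spreading into ade6+ just outside the mating-type boundary, though that doesn't measure inheritance.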